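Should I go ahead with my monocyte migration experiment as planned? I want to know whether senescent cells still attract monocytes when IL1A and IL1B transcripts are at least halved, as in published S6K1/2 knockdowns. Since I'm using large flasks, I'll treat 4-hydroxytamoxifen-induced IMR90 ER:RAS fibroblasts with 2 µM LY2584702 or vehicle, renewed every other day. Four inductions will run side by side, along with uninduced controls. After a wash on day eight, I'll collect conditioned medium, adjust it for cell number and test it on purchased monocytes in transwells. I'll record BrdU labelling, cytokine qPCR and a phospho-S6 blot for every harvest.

Your question depends on IL1A and IL1B falling by at least half, and the evidence you have for that comes from depleting two kinases, whereas your experiment uses a drug. LY2584702 is primarily an S6K1 inhibitor. At 2 µM it may inhibit S6K2 as well, but partial catalytic inhibition need not reproduce the loss of both proteins, particularly with RAS continually driving the inflammatory programme. The phospho-S6 blot cannot settle this, because that signal could fall sharply while the transcripts stay high.

If that happened, continued monocyte migration would tell you nothing about attraction when IL-1 expression is low. Your qPCR would reveal the problem, but only after all four inductions had been grown in large flasks. Because they run side by side, the first cannot warn you about the rest.

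The other concerns are better covered. Adjusting for cell number deals with unequal cell yields, BrdU will show whether treated cells remain arrested, and the uninduced controls establish how much attraction senescence adds. Washing should greatly reduce drug carryover to the monocytes. It also lifts the inhibition, however, so the transcripts could rebound while the medium is being conditioned. The reduction therefore needs to hold at the time you collect.

The drug may well work, but finding out takes only a few wells, reagents you already need and about ten days. That seems a fair price when the whole experiment is uninterpretable without it.

So hold the large flasks and the monocyte order, and first run one small induction with drug and vehicle in replicate wells, plus uninduced cells. Follow your exact schedule through the wash and conditioning period, then measure IL1A, IL1B and the usual reference transcripts. If both cytokine transcripts are induced with vehicle and at least halved by the drug, go ahead unchanged. If they are not, switch to combined S6K1 and S6K2 knockdown to produce the conditioned medium.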